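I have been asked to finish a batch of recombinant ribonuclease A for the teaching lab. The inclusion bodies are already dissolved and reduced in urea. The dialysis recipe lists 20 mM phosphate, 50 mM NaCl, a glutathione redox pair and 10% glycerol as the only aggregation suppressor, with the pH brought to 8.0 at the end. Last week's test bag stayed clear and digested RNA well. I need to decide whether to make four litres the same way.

An additive can influence folding partly by shifting the pH. Arginine free base takes dilute phosphate to about pH 10, and correcting that can sacrifice protection against aggregation. With that ingredient, I would compare adjusted and unadjusted buffer first. My suppressor is glycerol, though, which does not make the solution alkaline, so the final adjustment removes nothing useful. I will dissolve everything, adding the glutathione fresh, set pH 8.0 at the dialysis temperature and run the batch like the test bag, confirming its activity afterwards.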